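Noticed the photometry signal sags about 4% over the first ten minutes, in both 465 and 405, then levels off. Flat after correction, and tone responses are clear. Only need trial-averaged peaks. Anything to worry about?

No, that sounds normal. A small early sag in both channels that levels off is typical of photobleaching, including fading autofluorescence from the fiber and patch cord. With a flat corrected trace and clear tone responses, you can go ahead with the analysis.

Express each trial as ΔF/F, subtract its own baseline from the 2 to 5 seconds before the tone, and average within each mouse before averaging across mice. Use the same response window for everyone. Take the peak from each mouse's averaged trace, or use the mean over a short window, because picking the maximum on every trial lets noise inflate the result. It's also worth plotting the tone-aligned 405 average once, since a nearly flat trace there is good evidence that the peaks aren't movement.

There's no need to discard early trials or change the protocol partway through this cohort. For a future one, you can reduce the sag by bleaching the patch cord for a few hours beforehand with no animal attached, and by running the LEDs at recording power for about ten minutes before the first tone.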